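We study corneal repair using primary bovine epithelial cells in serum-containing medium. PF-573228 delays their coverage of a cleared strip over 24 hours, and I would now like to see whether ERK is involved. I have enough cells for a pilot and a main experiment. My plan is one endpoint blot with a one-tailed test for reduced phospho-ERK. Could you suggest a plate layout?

Phospho-ERK can move either way when FAK is inhibited. In the intestinal line Caco-2, it can be well above baseline by one hour and still elevated the following day, even as FAK phosphorylation and wound closure decrease. Results elsewhere include suppression and no effect, for reasons not yet established, so your corneal cells need their own measurement.

Lay out four groups from each cell preparation: drug and vehicle for a one-hour harvest, and drug and vehicle for 24 hours. Keep serum, confluence and dosing schedule identical to the repair assay. Your endpoint blot alone would miss an early dip that later reversed.

Measure FAK-pY397, total FAK, phospho-ERK and total ERK in every group. Take phospho over total, then divide by the corresponding vehicle value. A FAK result below one indicates inhibition, whatever ERK does.

Switch to a two-tailed test, since yours cannot detect an increase. Use the pilot's variability to size the main experiment.

Should ERK rise, follow up with a range of doses and either FAK knockdown or an unrelated inhibitor to check for off-target activity.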